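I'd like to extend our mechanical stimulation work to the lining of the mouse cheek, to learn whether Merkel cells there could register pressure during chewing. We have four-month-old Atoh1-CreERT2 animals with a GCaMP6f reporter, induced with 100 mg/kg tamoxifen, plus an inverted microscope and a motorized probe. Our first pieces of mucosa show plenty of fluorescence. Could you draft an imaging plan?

Oral epithelial cells other than Merkel cells produce calcium responses when compressed, and in adult mice they can make up most of what Atoh1-CreERT2 labels. Plentiful fluorescence that rises under the probe therefore leaves the cell type undecided. The labeling evidence is sparse, and experience from palate and gingiva may not transfer to cheek, so let your own staining decide.

Begin with cheek whole mounts stained for GFP and the Merkel marker keratin 8 (K8). Confirm that Merkel cells are present where you intend to record. Then find the share of GFP-positive cells that are K8-positive, measuring area if cells merge. This is specificity, and it must be high before you attribute any response. The share of K8-positive cells with GFP is coverage, which only tells you how completely you sample them.

Put VGLUT3-Cre;GCaMP6f through the same test. It is my first choice, although it also marks some sensory neurons. It is highly selective in palate, but in gingiva only its clustered cells are dependable, so score clustered and isolated cheek cells separately. Continue with Atoh1 only if it passes.

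Next, separate the epithelium with room-temperature dispase. Palate takes 1–1.5 hours and gingiva 2–3, so pilot the timing for cheek. Set the basal surface against the coverslip and overlay 1.5–2% low-melting agarose. Deliver progressively deeper one-second compressions with a flat probe, 45–90 seconds apart. Finish with 75 mM KCl, which should activate nearly every living Merkel cell, including the many that ignore compression.

For analysis, align frames, remove those out of focus and subtract background. Measure (F − F0)/F0 relative to resting fluorescence F0, one 9–12 µm cell body at a time. Reject irregular patches and cells that never recover.

Finally, to ask whether a response needs Merkel cells at all, look for it in Fura-2-loaded tissue from epithelial Atoh1 knockouts.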